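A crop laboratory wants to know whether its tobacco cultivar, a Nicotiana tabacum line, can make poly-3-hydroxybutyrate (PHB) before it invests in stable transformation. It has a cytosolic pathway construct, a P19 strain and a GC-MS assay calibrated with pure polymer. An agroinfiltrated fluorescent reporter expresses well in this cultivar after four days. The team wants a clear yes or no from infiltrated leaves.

Start from what a positive result requires. Polymer content is roughly the average synthesis rate multiplied by the time spent synthesising, and it must exceed the assay's limit L. The waiting time must therefore exceed L divided by that rate. Reporter brightness supplies neither number.

Cytosolic synthesis is slow in the related Nicotiana benthamiana, where a working pathway can give no detectable PHB at the expression peak on days 3–5. A day-4 blank could thus wrongly rule out this cultivar. Expression also fades, so plan to renew it while waiting.

Infiltrate marked areas with equal parts of density-matched pathway and P19 strains, alongside pathway-free controls. Repeat on the same areas on day 5 with fresh cultures. Harvest on day 13, noting damage instead of sampling early to prevent it. Answer yes if PHB exceeds both the controls and the quantification limit.

This timing is borrowed from N. benthamiana and is unproven in your cultivar. Run that species alongside as a positive control, and sample extra tobacco plants later before answering no.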